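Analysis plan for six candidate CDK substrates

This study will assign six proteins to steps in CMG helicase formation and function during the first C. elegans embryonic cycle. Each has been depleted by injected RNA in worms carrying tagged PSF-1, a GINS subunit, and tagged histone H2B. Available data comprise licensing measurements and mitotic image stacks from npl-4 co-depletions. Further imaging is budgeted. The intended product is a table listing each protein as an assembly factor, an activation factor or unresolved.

Base every assignment on PSF-1 in the female pronucleus immediately after meiosis II, filmed without npl-4 RNAi. The mitotic stacks will not determine assignments, since activator depletion can also eliminate their signal. We will first establish prolonged condensation, expected for both classes, and then measure chromosomal enrichment over nucleoplasm. Untreated, cdc-45 RNAi and mcm-10 deletion embryos will define thresholds. Delayed chromosomes lacking PSF-1 will count as assembly failures if licensing and nuclear PSF-1 are normal. Those retaining it will count as provisional activation failures, pending CDC-45 confirmation. All other outcomes will remain unresolved.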